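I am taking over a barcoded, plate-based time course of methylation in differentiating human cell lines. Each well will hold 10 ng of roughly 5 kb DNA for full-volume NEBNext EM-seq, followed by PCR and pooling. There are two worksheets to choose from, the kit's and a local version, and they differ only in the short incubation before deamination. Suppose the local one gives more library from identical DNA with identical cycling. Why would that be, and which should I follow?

That incubation is the denaturation, so I need to read off the formamide concentration and temperature. With small amounts of long DNA, about 67% at 80 °C gives more library than the kit's 20% at 85 °C. If those are the two recipes, the difference is the expected one. Barcoding and pooling leave the chemistry in each well unchanged.

I can be less definite about why. Formamide certainly lowers the melting temperature of DNA. Perhaps the cooler incubation breaks fewer long strands, or perhaps the extra formamide keeps them apart better, so that more emerge from deamination and cleanup as usable templates. Neither idea has been tested, and comparing the worksheets would show the gain without distinguishing between them. My pipetting is the same in either case.

1. I'll ligate adapters, oxidize with TET2 and perform the bead cleanup in the same way for all wells.
2. I'll elute each well in 6.6 µL of elution buffer, making sure that this small volume wets the beads.
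3. I'll combine each eluate with 13.4 µL of formamide and seal the plate.
4. I'll run 10 minutes at 80 °C, with a cold block ready so that the whole plate chills immediately afterward.
5. I'll add APOBEC mix to 100 µL per well with no purification in between. That leaves about 13% formamide, and the enzyme still does its job.
6. After deamination, I'll clean up, amplify with barcodes, and check size and concentration before pooling.

It is tempting to halve the deamination volume on a plate, but the same formamide would then be twice as concentrated, which is outside the established recipe. At full volume, my reagents, input and fragment length are all within it, and the methylation values agree well with short-read EM-seq. Every time point gets 67% formamide at 80 °C and a 100 µL deamination.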